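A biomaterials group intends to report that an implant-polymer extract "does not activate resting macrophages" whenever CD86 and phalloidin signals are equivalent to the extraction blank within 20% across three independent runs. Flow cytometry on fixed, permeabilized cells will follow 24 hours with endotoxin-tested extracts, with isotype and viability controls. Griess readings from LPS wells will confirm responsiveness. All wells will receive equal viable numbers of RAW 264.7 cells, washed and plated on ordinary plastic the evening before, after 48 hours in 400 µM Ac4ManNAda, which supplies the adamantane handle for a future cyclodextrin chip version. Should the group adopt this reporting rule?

Endotoxin testing makes contamination an unlikely source of confusion, and the extraction blank accounts for anything contributed by the vessel or medium. Isotypes help with nonspecific staining, while equal viable numbers keep unequal survival from distorting the plating. But every well, including the blank, has the same history of 48 hours in 400 µM Ac4ManNAda, and the claim depends on those cells still being at rest.

That is a heavy exposure to a peracetylated sugar with a bulky hydrophobic group. Such compounds can release acetate inside cells, modify protein thiols and disturb sialylation, which helps regulate macrophage activation. I can't be sure this one raises CD86 or remodels actin, but either is plausible without any loss of viability. Washing removes free sugar, yet one night on plastic need not reverse a changed phenotype.

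If the cells start with elevated CD86 and F-actin, an activating extract might add little to either. It would then match the blank within 20% in all three runs, because each run repeats the same pretreatment. Would the LPS wells expose this? They might not, since Griess measures nitrite, and a partly activated macrophage can still induce nitric oxide production strongly while having little room left on the two reported markers. Every control could pass and the statement about resting cells could still be false.

I could compare labelled and unlabelled cells to find out, but the adamantane does nothing in this experiment. The cells attach to ordinary plastic, with no cyclodextrin to bind. Validating the label belongs with the future chip, and omitting it now saves both reagent and two days per run.

The group should not adopt the rule with this preparation. I would run the assay on cells that have never received the sugar, and put the existing LPS wells through the same CD86 and phalloidin staining. If LPS moves both signals well beyond the 20% margin, extract equivalence supports the statement for those markers at 24 hours. If either fails to move, that marker should not count as evidence against activation.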